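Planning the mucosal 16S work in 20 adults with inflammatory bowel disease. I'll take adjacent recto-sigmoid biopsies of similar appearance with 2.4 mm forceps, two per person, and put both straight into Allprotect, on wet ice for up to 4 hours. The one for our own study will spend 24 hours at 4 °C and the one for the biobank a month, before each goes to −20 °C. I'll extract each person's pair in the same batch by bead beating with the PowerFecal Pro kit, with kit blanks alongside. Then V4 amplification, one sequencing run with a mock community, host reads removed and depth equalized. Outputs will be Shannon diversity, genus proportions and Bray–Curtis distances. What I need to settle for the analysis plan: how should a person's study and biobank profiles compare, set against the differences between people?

Allprotect penetrates small pieces of tissue and stabilizes their nucleic acids, and it is intended to hold samples for up to about six months in the refrigerator. A biopsy from 2.4 mm forceps is thin enough to be permeated quickly. The 16S profile then depends on the relative amounts of a short stretch of DNA, about 250 bases, whether or not the bacteria remain alive.

The only planned difference within a pair is a month versus a day at 4 °C. For that to matter, some taxa would have to multiply, or lose their DNA selectively, enough to rival the differences between people. Growth is very unlikely in cold, concentrated preservative, particularly for gut anaerobes, and modest DNA fragmentation would leave so short a target amplifiable. A month is well within the intended storage period, and the hours on ice are shared by both biopsies. I would not expect storage to shift the profiles appreciably.

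**A person's study and biobank profiles should be closely similar, and much more alike than profiles from different people.** Pairs will not be identical, because adjacent biopsies differ slightly in adherent mucus and bacterial load, and PCR and read sampling add noise, especially for rare genera.

Shannon diversity should track well within pairs, with a mean difference near zero. The major genera should have similar proportions, with no consistent direction of change. As a rough guide, Bray–Curtis distances should be about 0.1–0.3 within people and 0.5–0.9 between them, so most samples will have their partner as nearest neighbour.

The analysis plan will treat the participant as the unit, report paired differences with confidence intervals for Shannon diversity and major genera, and compare within-person with between-person distances. PERMANOVA, with permutations restricted within participants for the storage test, should attribute very little variation to storage, while participant identity accounts for most of it.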